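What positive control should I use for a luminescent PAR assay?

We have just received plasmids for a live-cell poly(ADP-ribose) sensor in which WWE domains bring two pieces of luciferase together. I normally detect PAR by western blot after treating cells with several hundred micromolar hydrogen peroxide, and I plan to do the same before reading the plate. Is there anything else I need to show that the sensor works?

Cut the peroxide about tenfold. For a single dose, take 50 µM, or 25 µM to stay further from the edge. Expect a 30-minute treatment to give increasing light from about 12.5 up to 50 µM, with suppression above that. Your western dose could convince you that perfectly good plasmids are useless.

A dim well at a high dose does not show that the PAR has already decayed, as fluorescent WWE probes can still detect it under such conditions. The suspected explanation is oxidative disruption of the luciferase readout, although that remains unconfirmed.

Here is how I would run it.

1. Prepare sensor cells and, if you can, matched cells in which the N-terminal piece carries WWE R163A, which does not bind PAR. Linking the pieces through T2A in one vector keeps their expression similar.
2. A day ahead, put 5,000–20,000 cells in each well of a 96-well plate. Allow around eight replicates.
3. Give both lines vehicle or approximately 3, 6, 12.5, 25, 50, 100 and 200 µM peroxide for 30 minutes.
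4. Replace the treatment with medium plus 150 µg/mL D-luciferin. Read once, four minutes later.
5. Work out average treated signal divided by average vehicle signal, separately for each line at every dose.
6. Keep a dose on the upslope where only the sensor responds. If both lines go down, you are seeing interference. Whenever more peroxide gives less light, reduce the dose before trying anything else.
7. Check that a PARP inhibitor weakens the response and a PARG inhibitor, which slows PAR removal, strengthens it. Routine runs do not need PARG inhibition.

The full series is worth doing because the upper limit was defined in just one line, and some cells respond poorly to peroxide. A few hundred micromolar methyl methanesulfonate is an alternative stimulus. Your western may be negative at these gentle doses simply because it is less sensitive.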